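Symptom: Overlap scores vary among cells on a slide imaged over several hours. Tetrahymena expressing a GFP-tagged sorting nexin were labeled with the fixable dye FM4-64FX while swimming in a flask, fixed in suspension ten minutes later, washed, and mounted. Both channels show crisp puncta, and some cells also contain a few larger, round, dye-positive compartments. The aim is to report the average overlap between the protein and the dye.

Likely mistake: An average calculated after hastily discarding the cells with large compartments would describe only part of the population and could understate its real variation.

Diagnosis: Exclusion is appropriate when living Tetrahymena are immobilized for imaging. As they sit under the coverslip, particularly in polyethylene oxide, they can form apparent multivesicular phagosomes that take up the dye and can be confused with endosomes. These cells, however, were fixed before they reached the slide. Membrane traffic had already stopped, so hours under glass could not produce that response. The larger compartments may simply be food vacuoles present at fixation.

Action: Include every intact cell with adequate, unsaturated signal. Subtract background and make a separate threshold mask for each channel in single confocal planes. Divide each channel's summed intensity in the intersection of the masks by its summed intensity in its own mask. Make the routine checks for bleed-through, fading, and dye retention after fixation. Report the mean together with the individual cell values so that the spread remains visible.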